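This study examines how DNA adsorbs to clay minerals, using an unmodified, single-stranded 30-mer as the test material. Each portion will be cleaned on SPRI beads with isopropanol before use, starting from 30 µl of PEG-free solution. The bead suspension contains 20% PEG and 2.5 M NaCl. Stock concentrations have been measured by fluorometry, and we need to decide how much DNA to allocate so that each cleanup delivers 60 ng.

We will bind at 54.5% isopropanol and 7.5% PEG. A seemingly generous 40% would lose nearly everything, because binding depends steeply on length and a 30-mer needs about 53% for half recovery. Total volume will be 30/(0.625 − 0.545) = 375 µl, including 141 µl of beads and 204 µl of isopropanol. Input will equal the required amount divided by fractional recovery. Expecting roughly 0.6, we will allocate 100 ng. Because bead formulations can differ, we will first compare input and eluted amounts by fluorometry and adjust that allocation.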